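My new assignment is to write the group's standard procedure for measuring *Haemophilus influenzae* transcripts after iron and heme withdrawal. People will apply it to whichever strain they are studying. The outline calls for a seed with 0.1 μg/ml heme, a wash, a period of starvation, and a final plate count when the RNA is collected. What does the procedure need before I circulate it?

That final count bothers me, because it comes too soon. Certain strains seeded this way reach their highest count with RNA yields already unfit for Q-PCR, and they decline only afterward, sometimes slightly. Anyone following the outline would see a reassuring plate and stop. I'll require counts every 30 minutes, continuing at least 40 minutes after the last RNA sample.

What should people do about a decline? They shouldn't automatically throw samples away, since a late dip doesn't always mean bad RNA. They should go back and check replicate yields, spike-in recovery, and *hitA* or *tbp1* over *gyrA* against a replete culture. Extraction faults get fixed first.

For sensitive strains, the trouble is insufficient heme in the seed, and 2 μg/ml maintains viability and makes the transcript data consistent. I won't impose that on everyone, because extra heme may blunt the starvation response.

My procedure will keep 0.1 μg/ml wherever RNA is reproducible and regulation is clear, and will specify 2 μg/ml, with the same checks, wherever it isn't.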